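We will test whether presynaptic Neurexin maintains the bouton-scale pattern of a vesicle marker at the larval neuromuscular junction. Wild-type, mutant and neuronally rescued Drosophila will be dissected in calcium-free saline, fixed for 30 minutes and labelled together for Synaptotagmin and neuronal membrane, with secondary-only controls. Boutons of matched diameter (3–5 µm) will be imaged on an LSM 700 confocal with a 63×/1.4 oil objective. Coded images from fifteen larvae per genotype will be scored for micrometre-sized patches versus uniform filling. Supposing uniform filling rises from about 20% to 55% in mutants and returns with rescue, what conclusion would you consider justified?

The obvious reading is that neuronal Neurexin helps keep Synaptotagmin in patches within boutons. Optical blur could undo this if mutant boutons were smaller or the patches too fine to resolve. However, diameters are matched, and this objective resolves roughly 0.25 µm laterally, comfortably below the patch size. Shared processing and coded scoring make handling or observer bias unlikely, and rescue argues against genetic background.

The reading therefore holds. A rise from 20% to 55% across fifteen larvae per genotype, reversed by rescue, justifies concluding that presynaptic Neurexin is needed for the normal bouton-scale distribution of Synaptotagmin, whether it acts directly or indirectly.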